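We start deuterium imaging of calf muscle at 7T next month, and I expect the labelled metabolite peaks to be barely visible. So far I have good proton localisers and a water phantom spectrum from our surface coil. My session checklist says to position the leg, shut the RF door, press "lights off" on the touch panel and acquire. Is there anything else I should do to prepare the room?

Add "switch off the lighting circuit breaker" before "acquire". Your panel may extinguish the lamps while their electronics keep emitting at 46 MHz, which comparing panel settings could miss entirely.

Ask facilities to label the breaker, checking the technical room, and to confirm that you can use it without disabling safety equipment. Then alternate phantom noise scans between panel on, panel off and breaker off, leaving gain and bandwidth unchanged. Treat breaker off as your baseline, and drop the new step only if panel off matches it. Keep participants monitored, and restore power before bringing them out.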